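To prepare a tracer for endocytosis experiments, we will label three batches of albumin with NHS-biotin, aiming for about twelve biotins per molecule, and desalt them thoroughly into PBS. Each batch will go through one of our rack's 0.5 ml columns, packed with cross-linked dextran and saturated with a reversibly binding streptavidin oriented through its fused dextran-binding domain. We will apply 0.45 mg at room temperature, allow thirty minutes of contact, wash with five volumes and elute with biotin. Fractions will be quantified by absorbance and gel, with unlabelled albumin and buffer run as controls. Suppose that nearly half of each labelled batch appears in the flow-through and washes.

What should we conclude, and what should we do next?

It is tempting to conclude that half the albumin escaped labelling, but that fits poorly with the chemistry. At anything near twelve biotins per molecule, almost none should be unlabelled. Twelve is only a target, and hydrolysed reagent could lower it, but the average would have to fall below one to leave half the molecules bare. Three batches would also have to fail to much the same degree.

Competition from free biotin is unlikely after thorough desalting. Thirty minutes should be reasonable contact time, and although this streptavidin binds reversibly, albumin with several biotins should hold on through five wash volumes. Shed streptavidin could inflate the absorbance, but the gel would distinguish it from albumin.

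The unbound fraction only measures labelling if the column has room for the whole load, and nothing given establishes that. Saturating the dextran with streptavidin does not say how much albumin it can hold. The load is about 7 nmol, or 0.9 mg per millilitre of bed. Cross-linked dextran may exclude a large fusion protein from much of each bead, confining it to the surface, and each heavily labelled albumin may occupy or cover several sites. A capacity near 0.25 mg per column would produce just this result in every batch. Neither the unlabelled albumin nor the buffer control would reveal it.

Overloading is the likeliest reading, though it remains unproven, and the batches should not be relabelled or discarded on this evidence. Apply about 0.1 mg of one batch's unbound material, collected before any biotin elution, to a fresh column under the same conditions. If nearly all of it binds, capacity was the limit, and the remainder can be recovered in loads of about 0.15 mg. If it passes through again, poor labelling becomes the leading explanation and the reaction needs revisiting.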